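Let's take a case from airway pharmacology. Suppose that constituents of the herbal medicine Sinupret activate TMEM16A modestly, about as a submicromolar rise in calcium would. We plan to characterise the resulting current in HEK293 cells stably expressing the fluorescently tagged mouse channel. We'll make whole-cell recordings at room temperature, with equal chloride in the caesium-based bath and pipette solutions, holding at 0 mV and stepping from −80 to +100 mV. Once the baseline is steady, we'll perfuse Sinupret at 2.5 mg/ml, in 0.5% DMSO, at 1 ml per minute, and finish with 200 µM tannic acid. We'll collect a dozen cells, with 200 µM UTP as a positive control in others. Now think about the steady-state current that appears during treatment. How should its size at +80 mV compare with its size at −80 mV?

The signal begins with chloride moving through open TMEM16A channels. With equal chloride on both sides, reversal is near 0 mV, so the driving forces at +80 and −80 mV are equal and opposite. Caesium suppresses potassium currents, and holding at 0 mV limits chloride redistribution. Any asymmetry therefore mainly reflects the channel. At submicromolar calcium, depolarisation favours calcium binding and opening, while hyperpolarisation favours closing. The steady-state relation approaches linearity only with much stronger activation.

The perfusate also delivers DMSO, which could in principle contribute current. At 0.5%, however, it is generally well tolerated in short recordings and is not expected to activate TMEM16A appreciably. To change the comparison, it would have to create a substantial linear leak or drive the channel towards saturation, and neither is likely. Matching DMSO in the baseline solution would settle the attribution.

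Between membrane and final number, current can also bypass the channels through the seal, and some command voltage is lost across the pipette. Leak adds equally at both voltages, while series resistance preferentially reduces the larger current. Both would shrink the apparent asymmetry, but with a stable gigaohm seal, compensation and modest currents, neither should erase it. Subtracting the baseline removes steady leak, and block by tannic acid supports the assignment, although that inhibitor is not selective. Measurements should come from the end of each step, after the gating relaxation.

The current should therefore be strongly outwardly rectifying. The outward current at +80 mV, carried by chloride entering the cell, should be several times larger than the inward current at −80 mV, roughly five- to tenfold depending on the degree of activation. It should build slowly during positive steps and relax to a small value during negative ones. The UTP response may be more nearly linear at its peak, because it can raise local calcium much further.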